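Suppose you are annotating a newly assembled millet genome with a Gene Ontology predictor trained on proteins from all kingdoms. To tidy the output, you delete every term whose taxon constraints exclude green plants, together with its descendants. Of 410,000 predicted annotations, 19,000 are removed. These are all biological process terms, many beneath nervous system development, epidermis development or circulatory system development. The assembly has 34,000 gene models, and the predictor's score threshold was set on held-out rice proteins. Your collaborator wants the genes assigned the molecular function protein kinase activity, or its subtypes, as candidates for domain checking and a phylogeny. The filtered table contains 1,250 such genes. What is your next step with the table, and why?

The filter removed 19,000 of 410,000 annotations, a little under five percent, and all were biological process terms. Nervous and circulatory system development are the sort of labels I would expect a predictor trained across kingdoms to transfer from animal proteins to plant relatives. My collaborator, however, wants a molecular function, so I need to ask whether this deletion could have touched that list.

Deleting descendants assumes that anything beneath an impossible term is also impossible. That could go wrong if a parent were constrained too broadly, and epidermis development catches my eye because plants have an epidermis. But even a mistake there would cost process annotations only. Links between the ontology's branches could in principle carry a deletion into molecular function, yet no function terms were removed, so that did not happen here.

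The operation also deleted annotations and left the genes in place. A millet kinase wrongly labelled with nervous system development loses that label and keeps protein kinase activity. The kinase set should therefore be identical before and after filtering, and restoring the removed rows would add nothing to it.

The score threshold came from rice, another grass, which is a sensible basis for millet. The count of 1,250 is about 3.7 percent of the gene models, a plausible share given how expanded receptor-like kinases are in plants. Some candidates will probably be fragments or pseudokinases, and some divergent kinases may be missed. Those are ordinary limits of prediction, and the planned domain checking is the right place to deal with doubtful entries.

I would export the 1,250 genes from the filtered table, one entry per gene with its kinase terms, scores and protein sequence, and send them to my collaborator for domain checking and the phylogeny. I would label them as predicted candidates and would not rerun or revise the filter first. I am very sure the pruning has not altered this list, and reasonably confident that it is a good starting set.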